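Dear student,

A zebrafish reporter called fgf13a:EGFP has the job of showing where the heart's pacemaker cells lie. It also labels cells of the heart's outer covering. In one double mutant these gather at the atrial wall, so the pacemaker seems to have expanded when it is missing. A label can have owners besides the one it is known for.

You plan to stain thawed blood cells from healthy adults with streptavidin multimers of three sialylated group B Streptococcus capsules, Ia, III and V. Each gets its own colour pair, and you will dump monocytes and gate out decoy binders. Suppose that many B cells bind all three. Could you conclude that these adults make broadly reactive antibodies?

Your conclusion would rest on one label, and a label reports everything able to acquire it. Other cells then swell the count and pass for the ones you want.

Your multimer corresponds to the reporter, and the outer cells to B cells that catch the capsule apparently through Siglecs, receptors for sialic acid. You could credit them with antibody breadth that they lack. Unlike the fish cells, they have no separate layer to give them away. They survive the dump because they are B cells, and pass the decoy and dual-colour gates because they bind the polysaccharide itself.

So please incubate with 10 µg/mL unlabelled anti-Siglec-9 before adding multimers. About 15–20 minutes on ice is a reasonable start. Keep an unblocked half, against which cross-reactive cells should decline while single-serotype cells persist. Report the remaining broad binders separately, since some may be real, and assign a cell to a serotype only if it carries exactly that serotype's two colours.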